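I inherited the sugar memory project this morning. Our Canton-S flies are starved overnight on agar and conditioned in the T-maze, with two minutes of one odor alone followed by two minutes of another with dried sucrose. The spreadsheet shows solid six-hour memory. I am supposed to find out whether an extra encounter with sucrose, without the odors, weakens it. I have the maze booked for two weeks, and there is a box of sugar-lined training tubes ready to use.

Those tubes are convenient, but I will use them only for training. Sucrose offered again inside the maze generally leaves learned approach intact, so I could spend both weeks collecting a misleading negative. The extra encounter needs to happen in something resembling the starvation housing.

I also need to keep the odor bottles away from that bench. Even an unfamiliar smell paired with the sugar can protect the original memory.

I cannot say what makes a vial effective. Getting away from the training context is not the answer, since vial-trained flies respond in vials as well. With the critical feature unknown, I should copy the housing faithfully.

I will use 25 ml vials holding 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity. Exposure vials get a lining of dried sucrose paper, and control vials get plain paper. It has to be sucrose, because arabinose or fly food will not do the job.

At three hours after training, I will tip both groups in for five minutes, swapping which goes first on successive runs. Then they return to sugar-free agar until the odor choice at six hours.

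For each set, I will calculate (rewarded-odor flies − other-odor flies)/total. Two reciprocally trained sets average to one replicate, and I want ten or more per condition.

Could the flies just be full? I will add a group given ordinary food for five minutes and another given sucrose three hours before training. Both should score like the handled controls, which must themselves remember.

All this rests on one laboratory's work, so I need to see it on our rig. If scores stay level, I will inspect the vials and look for stray odors first. If they fall, I will write "reduced memory expression," since the underlying trace may remain.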